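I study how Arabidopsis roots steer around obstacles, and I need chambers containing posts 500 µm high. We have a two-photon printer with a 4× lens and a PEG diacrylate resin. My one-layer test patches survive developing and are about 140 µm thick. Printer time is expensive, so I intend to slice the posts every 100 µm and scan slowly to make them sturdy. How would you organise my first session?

Spend it finding out how close the slices must be for a tall post to survive the developer. Patch thickness can overstate that distance around fivefold, and slow scanning is unlikely to compensate. The suspected reason is that widely separated slices touch only through poorly crosslinked margins. This has not been established for your resin, so let developed posts decide.

First, lay out 100 × 100 × 500 µm test posts sliced at 10, 20, 30 µm and onward to 100 µm. Cross these with several powers and speeds that your patches tolerate, using the chambers' surface treatment and line spacing.

Next, develop them exactly as you will the chambers. View them sideways, note any that are bent or absent, and graph height as a fraction of 500 µm against slice distance. Squat or missing posts call for finer slicing before any power increase, while sound but overtall posts suggest overcuring.

Finally, keep the coarsest slicing that repeatedly gives straight, full-height posts, and cut your bill by scanning as fast as those posts allow. Check one complete chamber before and after developing.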